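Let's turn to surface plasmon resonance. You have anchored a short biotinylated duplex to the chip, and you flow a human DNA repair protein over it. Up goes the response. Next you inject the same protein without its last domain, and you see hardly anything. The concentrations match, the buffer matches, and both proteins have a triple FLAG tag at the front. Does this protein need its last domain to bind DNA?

Answer yes now, and you may be blaming the deletion for something FLAG did. A tag can block a backup contact that the whole protein never misses but the shortened one depends on. Matching tags won't protect you from that.

So inject both proteins untagged, or with FLAG moved to the back, over 20, 40 and 60 bp duplexes. Longer DNA accommodates more contacts and can flip your ranking too. Compare affinities at each length, trusting untagged protein most. Say "required" only when binding vanishes every time.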